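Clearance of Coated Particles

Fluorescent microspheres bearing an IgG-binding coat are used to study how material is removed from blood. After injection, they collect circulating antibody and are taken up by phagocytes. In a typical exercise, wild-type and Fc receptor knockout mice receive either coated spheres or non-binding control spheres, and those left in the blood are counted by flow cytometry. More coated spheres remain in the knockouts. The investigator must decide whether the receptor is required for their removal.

A particle that collects its antibody inside an animal is only as readily cleared as that antibody allows. Mice lacking an immune gene from birth may differ in both the amount and the subclasses of their IgG. Spheres from one vial can therefore become different objects in the two strains, and this could explain the whole clearance defect. Since subclasses engage effectors unequally, matching serum totals offers no guarantee.

The remedy is to supply the same IgG to both strains and ask whether the defect remains.

1. Plan eight groups covering genotype, sphere type, and presence or absence of added IgG. When mice are limited, favour the four with added IgG.
2. Assay total IgG and each subclass before treatment.
3. Inject one lot of polyclonal IgG into all supplemented animals, including those due to receive control spheres. A starting point is 1 mg of human IgG intraperitoneally a day ahead. Avoid monoclonals, which can provoke fatal reactions with IgG-binding agents.
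4. Administer each sphere type from a single preparation.
5. Sample when removal has levelled off, and confirm circulating IgG. Early samples may reflect rate instead of extent.
6. Calculate specific removal as 1 − (coated sphere recovery / mean control sphere recovery) within each genotype and IgG condition. State the strain difference with a confidence interval, and check that IgG does not change control recovery.

The starting dose is borrowed from limited work on B-cell depletion, so pilot both dose and timing, and confirm that the coat binds the supplement.

A defect that survives supplementation points towards the receptor. Test that reading by acute blockade in wild-types and with a downstream signalling knockout. Restored clearance shows that the receptor is dispensable under these conditions, without proving that the original antibodies were faulty. Abundant IgG may also cover a minor role, which a submaximal coating density can help reveal.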